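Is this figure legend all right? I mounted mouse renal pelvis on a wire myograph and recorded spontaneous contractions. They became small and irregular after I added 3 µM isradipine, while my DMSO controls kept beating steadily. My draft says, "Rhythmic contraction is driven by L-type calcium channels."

At 3 µM, isradipine can inhibit T-type channels as well, so for now write "isradipine-sensitive". To go further, test isradipine, nicardipine and the T-type blocker TTA-A2 on separate tissues, in tenfold increments spanning 1 nM to 10 µM, and keep your DMSO controls. You have support for L-type dependence if both dihydropyridines suppress contractions below 1 µM. If nicardipine fails, the question stays open, because relatively resistant Cav1.3 could be responsible. If TTA-A2 slows the rhythm, T-type channels probably contribute, although that doesn't prove isradipine acted through them.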